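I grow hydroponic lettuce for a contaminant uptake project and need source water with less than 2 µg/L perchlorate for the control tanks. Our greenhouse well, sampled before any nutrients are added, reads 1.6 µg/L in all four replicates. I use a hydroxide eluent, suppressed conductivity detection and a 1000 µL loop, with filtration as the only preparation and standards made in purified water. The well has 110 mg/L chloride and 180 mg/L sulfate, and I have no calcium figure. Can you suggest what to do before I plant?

Don't accept the well yet, because 1.6 could easily stand for more than 2 µg/L. Your loop delivers a heavy load of chloride and sulfate, and perchlorate emerges misshapen on their trailing edge. Even less salty water can cost a third to a half of the signal around 1 µg/L. The shortfall worsens with larger injections and lower concentrations, and four matching replicates say nothing about it. Reports from different laboratories conflict, so begin by finding out how your setup behaves.

1. Complete the anion profile with nitrate and carbonate, and obtain or prepare perchlorate-free water to match. Fortify portions to 2 and 10 µg/L and run each at 500, 700 and 1000 µL. Calculate recovery as the fortified water's peak area over that of an equally concentrated purified-water standard. Look for 85–115% at 2 µg/L with a peak you can still quantify. Good recovery at 10 µg/L alone is not enough.

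2. Divide your present 1.6 by the low-level recovery at 1000 µL. Anything below 80% puts the well provisionally over your criterion.

3. If smaller injections fail, remove the sulfate, chloride and carbonate, since dilution would leave too little to measure. Wash barium/silver/hydrogen-form cartridges with 15 mL of water. With your calcium unknown, add calcium chloride to the sample so the barium resin works. Pass it through at up to 2 mL/min and collect only after the first 6 mL. Perchlorate must be resolved from its neighbours by at least 1.3.

4. Treat blanks and 2 µg/L spikes in the same way. Expect a reporting limit around 1.5 µg/L and uncertainty of roughly 10–15%, and verify both. Don't assume this cleanup will also suit greenhouse wastewater, where other interferences may remain.

5. If the answer lands near 2 µg/L, confirm it with matrix-matched standards or mass spectrometry before filling the control tanks.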